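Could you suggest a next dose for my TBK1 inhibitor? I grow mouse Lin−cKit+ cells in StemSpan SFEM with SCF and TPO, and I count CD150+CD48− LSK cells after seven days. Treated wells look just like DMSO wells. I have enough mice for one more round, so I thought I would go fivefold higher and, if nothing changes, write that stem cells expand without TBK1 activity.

Counts from SFEM reflect both your drug and the inflammatory cytokines that cells release as they differentiate in albumin-containing medium. TBK1 feeds interferon signaling, so those cytokines might substitute for what you block, however high the dose.

Spend the mice on a second medium. Divide each animal's cells between DMSO and inhibitor in SFEM and in low-inflammation polyvinyl alcohol (PVA) medium: F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Find the lowest effective dose in PVA, and confirm with another inhibitor.

Take absolute stem cell counts on days 3 and 7. For each mouse, calculate R = treated/DMSO, then test log(R in PVA) − log(R in SFEM) against zero. A negative difference means SFEM understated the effect.

Compensation is an unproven explanation, since albumin may also bind your compound. Measure supernatant cytokines and target engagement in both media to help separate these possibilities. Write that TBK1 activity is unnecessary only if PVA cultures also expand normally with the target inhibited, and name the media in that claim.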